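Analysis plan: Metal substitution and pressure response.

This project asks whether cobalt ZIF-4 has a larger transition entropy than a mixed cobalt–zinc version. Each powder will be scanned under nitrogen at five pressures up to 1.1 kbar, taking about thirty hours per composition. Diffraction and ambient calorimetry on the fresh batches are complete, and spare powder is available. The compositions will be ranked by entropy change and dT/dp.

We will treat each exposed powder as a new material. In the zinc framework, nitrogen entering the pores can cause lasting changes within hours, under conditions much milder than published recrystallization thresholds. The transition shifts by tens of kelvin, and roughly half the mass may end up inactive, partly as a dense polymorph. Ranking by loaded mass alone could therefore confuse survival with intrinsic entropy. This is unestablished for our compositions, so we will check each.

First, we will hold fresh portions at maximum pressure for increasing times and rescan them widely at ambient pressure until peak position and area level off.

Next, quantitative diffraction above and below each recovered powder's transition will give f = 1 − w(dense) − w(untransformed), using fractions of total mass. We will rank by both ΔS(total) and ΔS(total)/f, calling the latter a lower bound if some inactive material escapes quantification.

Pressure results will be paired with post-exposure ambient scans. Slopes will use pressurized points only, because gas may escape during decompression.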